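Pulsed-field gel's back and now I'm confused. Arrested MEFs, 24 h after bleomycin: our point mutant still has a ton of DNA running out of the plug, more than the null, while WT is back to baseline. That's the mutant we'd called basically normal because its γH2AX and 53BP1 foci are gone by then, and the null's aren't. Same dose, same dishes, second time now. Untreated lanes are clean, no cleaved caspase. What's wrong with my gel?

Probably nothing. Foci report damage signalling, while the gel measures breaks, so your mutant may leave breaks unrepaired and unmarked. An inactive protein occupying the ends could block backup repair, explaining why it's worse than the null.

Run foci and gels on all three lines at 0.5, 2, 8 and 24 hours after washout, with equal cells per plug.

- If mutant foci never form, suspect defective signalling and check phospho-KAP1 and γH2AX by western.
- If they fade while breaks persist, the signal isn't being maintained.
- If breaks disappear and then return, suspect secondary fragmentation and check viability, since death can be caspase independent.

A neutral comet assay would provide confirmation and distinguish widespread breaks from a dying minority. Meanwhile, I'd stop calling the mutant normal.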